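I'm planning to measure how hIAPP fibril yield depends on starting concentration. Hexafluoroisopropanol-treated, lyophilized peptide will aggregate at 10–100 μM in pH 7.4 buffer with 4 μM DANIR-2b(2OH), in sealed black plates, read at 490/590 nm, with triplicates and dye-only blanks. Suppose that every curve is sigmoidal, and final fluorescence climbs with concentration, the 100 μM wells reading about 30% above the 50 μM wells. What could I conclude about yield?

You could conclude that aggregates form at every concentration, but not how yield scales. In particular, the 30% rise wouldn't show that conversion becomes less efficient at 100 μM.

hIAPP has low solubility at pH 7.4, so most of it should be aggregated at the plateau, and doubling the peptide should roughly double fibril mass. Your dye, however, stays at 4 μM, or one molecule per 25 peptides in the top wells. If it binds tightly, with even one site per ten or so peptides, much of it will already be bound at 50 μM, and extra fibrils will add little signal. Dye depletion could easily produce your result, and clumping or scattering could flatten it further. Dye-only blanks correct for none of these.

To measure yield, pellet the endpoint samples at high speed and quantify the remaining soluble peptide by HPLC against the starting amount. To use fluorescence, first dilute one fibril preparation into 4 μM dye to find the linear range, then read all endpoints diluted into that range at the same dye concentration.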